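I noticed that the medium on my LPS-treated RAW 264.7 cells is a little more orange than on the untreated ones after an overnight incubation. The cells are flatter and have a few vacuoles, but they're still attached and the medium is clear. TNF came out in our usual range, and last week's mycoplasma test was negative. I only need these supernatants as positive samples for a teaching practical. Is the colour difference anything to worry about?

No, that's expected. LPS makes RAW 264.7 cells more glycolytic, and the extra lactate shifts phenol red towards orange. Flattening and a few vacuoles are normal signs of activation, and with clear medium and your usual TNF levels, the supernatants are fine to use.

To get them ready for the practical:

- Spin at about 300 to 500 g for five minutes to remove cells, then pool them so everyone gets the same sample.
- Freeze single-use aliquots at -80°C, since repeated thawing lowers TNF readings.
- Test one thawed aliquot to find a dilution that lands in the middle of the students' standard curve.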